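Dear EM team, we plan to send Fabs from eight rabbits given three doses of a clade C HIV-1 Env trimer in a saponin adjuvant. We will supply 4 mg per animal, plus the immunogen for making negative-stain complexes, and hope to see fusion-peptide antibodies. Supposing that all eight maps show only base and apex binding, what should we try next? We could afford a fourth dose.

Dear colleagues, consider what that result would rest on: eight mixtures, all examined with the very molecule that raised them. Such a probe welcomes the commonest binders, which can probably push scarcer ones out of view. Agreement among samples is little comfort when they share the blind spot.

Your rabbits could therefore have fusion-peptide antibodies that never appear in the maps, and you would be boosting to obtain something you already had. The matched trimer can miss responses that a related one reveals, particularly on conserved parts of gp41. Loss of strain-specific binders may explain this, but that is untested.

Before dosing again, send us a stable, native-like clade C trimer that the rabbits never received. It should conserve the fusion peptide and bind their sera in ELISA. We will split every animal's Fabs, incubate 0.5–1 mg overnight with 15 µg of each trimer separately, and image after size exclusion. Count an epitope if either map shows it, since the new trimer may miss your apex responses. If the fusion peptide stays bare on both, follow up with a competition binding assay.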